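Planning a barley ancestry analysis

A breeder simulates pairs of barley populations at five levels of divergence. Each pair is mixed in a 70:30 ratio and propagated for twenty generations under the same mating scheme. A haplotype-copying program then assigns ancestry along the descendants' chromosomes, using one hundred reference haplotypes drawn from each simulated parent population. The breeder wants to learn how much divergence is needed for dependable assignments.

The usual approach is to plot accuracy against source Fst, which can mislead when the references are proxies related about equally to both sources. Here, however, the references come from the parent populations themselves, with timing, proportions and panel size fixed. Greater divergence should therefore improve assignment, and the ordinary plot is appropriate. At each level, calculate the squared correlation between inferred and true ancestry, average over replicates, and find the lowest Fst that meets the required accuracy. That threshold applies to designs with similar histories and equally good references.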